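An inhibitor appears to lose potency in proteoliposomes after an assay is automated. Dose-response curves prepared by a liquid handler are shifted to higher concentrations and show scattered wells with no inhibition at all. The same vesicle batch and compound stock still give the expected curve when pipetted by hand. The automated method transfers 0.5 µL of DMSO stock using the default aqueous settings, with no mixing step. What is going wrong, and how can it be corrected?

The liquid handler is most likely underdelivering the stock and sometimes missing the transfer altogether. DMSO differs from water in viscosity and wetting, so with aqueous settings a 0.5 µL droplet can stay on the tip or well wall. Short transfers shift the curve, and failed ones leave uninhibited wells. Without mixing, the DMSO that does arrive sinks, and compound may precipitate locally.

Use a liquid class calibrated for DMSO, with low volume tips, slow aspiration and dispensing, and a pause of about a second after each. Dispense beneath the surface of buffer already in the well, then mix five to ten times with half the well volume, avoiding bubbles. Add the proteoliposomes afterwards, mix gently and match the manual preincubation time.

To separate the two faults, transfer tartrazine in DMSO across a plate and read absorbance before and after thorough mixing, against manual standards. Wells that remain low indicate poor delivery, while scatter that disappears indicates poor mixing. Aim for a volume within 10% of target and a CV below 10%, then confirm with automated and manual curves on one plate.

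If 0.5 µL remains unreliable, use acoustic dispensing or transfer 5 µL of a fresh tenfold intermediate dilution in buffer, provided the compound stays soluble. Keep final DMSO equal in all wells, ideally at 1% or less.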